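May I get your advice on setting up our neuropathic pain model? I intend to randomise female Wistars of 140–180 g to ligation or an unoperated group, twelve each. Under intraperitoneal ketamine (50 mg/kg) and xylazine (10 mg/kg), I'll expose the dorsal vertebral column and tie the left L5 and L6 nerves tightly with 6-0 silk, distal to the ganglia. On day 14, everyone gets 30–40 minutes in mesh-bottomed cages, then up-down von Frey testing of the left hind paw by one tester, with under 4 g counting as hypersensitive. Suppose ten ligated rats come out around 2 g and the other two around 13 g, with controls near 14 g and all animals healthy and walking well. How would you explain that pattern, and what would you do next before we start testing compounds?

My first thought is that unoperated controls differ from ligated rats in anaesthesia, incision and muscle damage as well as ligation. Could those produce a fall from 14 g to 2 g? The anaesthetic is long gone by day 14, the wound is on the back, and exposure alone usually changes paw thresholds only mildly or briefly. I think it very unlikely to explain a sevenfold drop in healthy animals.

I also wonder whether the two rats at 13 g have L4 damage that masks hypersensitivity. That usually causes a weak or dragging foot, so their good walking argues against it. A loose or misplaced ligature, or ordinary individual variation, is more likely.

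I would read this as a working model, with ligation-induced mechanical allodynia in ten of twelve rats and two unremarkable non-responders. Next I would confirm stable baselines, exclude and report those two under the existing 4 g criterion, and inspect their ligatures at necropsy. I would then randomise responders to vehicle, compound or a positive control such as gabapentin, with a motor check for sedation, and ligate roughly 20–25% more rats than needed. A sham group in the next cohort would formally isolate the ligation effect, but I wouldn't delay compound testing for it.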